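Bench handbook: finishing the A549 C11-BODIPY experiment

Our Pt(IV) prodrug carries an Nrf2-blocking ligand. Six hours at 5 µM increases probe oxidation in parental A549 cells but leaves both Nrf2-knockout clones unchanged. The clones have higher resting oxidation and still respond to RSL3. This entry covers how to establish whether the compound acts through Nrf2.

1. Withhold the mechanism claim. Despite their baseline and RSL3 response, the clones may simply reduce too little prodrug to free its payloads.
2. Add 5 µM cisplatin wells for every line, because cisplatin skips reduction.
3. Decide by measuring total cellular platinum (uptake) and DNA-bound/total platinum (release) over time. Matching values support Nrf2 dependence, while lower release at equal uptake indicates impaired activation.
4. Never infer activation from glutathione, since protein cysteines can drive it. Labs' findings differ, so repeat step 3 in parental cells depleted with buthionine sulfoximine.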